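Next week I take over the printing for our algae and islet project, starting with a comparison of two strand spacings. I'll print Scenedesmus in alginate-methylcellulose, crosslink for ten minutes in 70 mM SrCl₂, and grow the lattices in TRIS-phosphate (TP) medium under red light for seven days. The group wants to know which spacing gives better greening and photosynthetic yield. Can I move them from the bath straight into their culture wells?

Scenedesmus and strontium together make me stop and check where the prints go next. The trouble comes when they pass directly from the crosslinker into RPMI-based co-culture medium. They then look normal but don't grow, and within four days there is no photosynthetic yield left to detect. Spending five minutes in TP on the way prevents it.

These lattices are going into TP and staying there all week. They will meet their own medium as soon as crosslinking ends, and RPMI never enters the experiment. A separate soak would only mean replacing TP with more TP five minutes later.

The ordinary procedure is therefore right, and my effort belongs in keeping the comparison fair. I'll print both spacings from one batch of ink, give each the same ten minutes of crosslinking, and match their medium volumes and illumination. Then I'll take off the strontium, put the lattices directly into TP, and compare greening and yield on days four and seven.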